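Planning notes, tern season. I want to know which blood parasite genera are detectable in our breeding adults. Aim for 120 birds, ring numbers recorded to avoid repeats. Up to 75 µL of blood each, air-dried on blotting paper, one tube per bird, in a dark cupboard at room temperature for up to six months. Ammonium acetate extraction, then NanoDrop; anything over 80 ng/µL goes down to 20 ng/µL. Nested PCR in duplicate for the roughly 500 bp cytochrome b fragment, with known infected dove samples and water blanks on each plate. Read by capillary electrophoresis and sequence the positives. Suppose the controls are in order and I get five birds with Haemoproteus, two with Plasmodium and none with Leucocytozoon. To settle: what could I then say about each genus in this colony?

Plain blotting paper absorbs blood but does not inactivate nucleases, so preservation depends on dryness. A damp spot sealed in a tube could degrade, but thoroughly dried blood should retain a 500 bp mitochondrial target for six months, especially with desiccant.

Haem and paper residues can inhibit PCR, while NanoDrop mostly measures DNA from the birds' nucleated red cells and cannot show parasite content. However, salt precipitation, washing and dilution remove most inhibition, and 20 ng/µL still supplies roughly 8,000 host cell equivalents per microlitre. Losses should mainly affect very light infections.

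The Leucocytozoon negative also depends on primer coverage. The usual nested assay has a separate inner pair for that genus, so satisfactory controls must include that reaction with a sample known to contain it.

On that basis, the straightforward reading holds. Haemoproteus and Plasmodium DNA are detectable in the colony's breeding adults, in about 4.2% and 1.7% respectively, although these counts cannot establish which is commoner. Leucocytozoon was not detected, giving an approximate 95% upper limit of 2.5% for detectable infection, without proving absence. The positives do not establish local transmission, since migratory adults may have been infected elsewhere.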